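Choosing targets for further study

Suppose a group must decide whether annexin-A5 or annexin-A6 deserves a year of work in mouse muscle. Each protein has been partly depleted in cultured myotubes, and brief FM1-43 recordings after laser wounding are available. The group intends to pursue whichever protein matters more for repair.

Ranking by obvious dye failures is customary, but partial knockdown can leave roughly half the traces unreadable, hiding defects. Instead, map myotubes on gridded dishes, wound them, and return after one hour. Compare each knockdown's loss fraction, missing wounded cells divided by all wounded cells, with scrambled controls. Introduce shRNA about eight hours into differentiation, since annexin-depleted myoblasts may not fuse. Evidence across labs is mixed, so confirm that unwounded neighbors stay attached and remaining cells are alive before choosing a target.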